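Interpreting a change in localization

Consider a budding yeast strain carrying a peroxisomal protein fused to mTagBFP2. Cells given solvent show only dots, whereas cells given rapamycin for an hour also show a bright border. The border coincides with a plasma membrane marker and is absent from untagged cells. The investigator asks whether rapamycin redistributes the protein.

Such images can arise from real movement or from mTagBFP2 itself, which gives many yeast fusions a surface signal that varies between experiments. Both explanations pass these controls, since both put real fluorescence at the membrane.

To distinguish them, substitute GFP in an otherwise identical construct. Examine the two strains together, with solvent and with rapamycin, on at least three days, scoring bordered cells separately each day. Accept redistribution only if GFP also follows the drug reproducibly. The artifact's frequency is unknown, so test each border before accepting or dismissing it.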